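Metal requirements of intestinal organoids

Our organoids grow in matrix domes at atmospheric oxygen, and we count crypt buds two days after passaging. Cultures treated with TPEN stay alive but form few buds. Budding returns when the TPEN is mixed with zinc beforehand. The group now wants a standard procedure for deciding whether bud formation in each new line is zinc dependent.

Include PSP-2, which enters cells and selectively binds Cu(I), and its copper-loaded form in every such experiment. Oxygen lets TPEN extract firmly bound copper by locking it up as Cu(II). Premixed zinc blocks that extraction too, so restored budding fits either metal.

1. Establish tolerated two-day doses for each compound, including the loaded complex, because sick organoids also fail to bud. Begin below 1 µM for TPEN.
2. Plate four groups from one passage: vehicle, TPEN, PSP-2, and PSP-2 carrying one equivalent of Cu(I). The last group checks whether PSP-2 acts by taking up copper.
3. Wash spare organoids free of matrix and quantify metals by inductively coupled plasma mass spectrometry to verify depletion.
4. Record copper as implicated, and zinc as unresolved, when PSP-2 suppresses budding only in its unloaded form. If both forms suppress it, investigate off-target effects.
5. Record zinc as plausible when PSP-2 lowers copper but only TPEN suppresses budding. Seek confirmation through zinc imaging or transporter manipulation, since TPEN also binds manganese and iron.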